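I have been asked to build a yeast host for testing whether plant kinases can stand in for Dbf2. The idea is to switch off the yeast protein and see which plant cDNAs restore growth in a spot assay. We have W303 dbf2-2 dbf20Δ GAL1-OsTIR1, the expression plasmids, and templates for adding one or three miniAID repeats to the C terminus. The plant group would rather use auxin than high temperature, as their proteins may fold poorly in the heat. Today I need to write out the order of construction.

My first impulse is to tag the strain we have, but that assumes the tag does nothing until I induce it. Here it sits on an already damaged kinase with no paralog to cover for it. Both the single and the triple miniAID fusion leave dbf2-2 dbf20Δ cells inviable, even with no auxin or galactose. Choosing the smaller template would gain me nothing, and any survivor would be a suspected mistargeting event or suppressor.

So I have to ease the downstream requirement first. Dominant CDC14-TAB6-1 weakens the nucleolar tethering of Cdc14, whose release Dbf2 normally promotes. It keeps the triple fusion alive, while galactose plus auxin still blocks proliferation. That leaves me a growth defect for the plant genes to rescue.

I will begin by integrating CDC14-TAB6-1 and sequencing it. Only then will I add 3×miniAID-kanMX to dbf2-2, select on YPD with G418 at 25°C, and verify that the temperature-sensitive mutations survived recombination.

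Next I will spot the candidates beside their untagged parent at 30°C. The plates will be YPD, 2% raffinose with 1% galactose, and that same medium with 0.1–0.25 mM indoleacetic acid. A good clone fails on the last alone. I will freeze several independent ones, noting all markers and whether a normal CDC14 copy is present.

Poor growth will not tell me how much Dbf2 is left, so a western time course at 30°C will set any sampling times. I will also follow buds, DNA content and lysis, because depleted cells may rebud instead of arresting neatly. Adding heat would require another pilot.

Every control, including empty vector and yeast DBF2, must carry the bypass and receive matched treatment. I should also warn the plant group that rescue would show function in cells with deregulated Cdc14, which may demand less of a kinase than normal cells do.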